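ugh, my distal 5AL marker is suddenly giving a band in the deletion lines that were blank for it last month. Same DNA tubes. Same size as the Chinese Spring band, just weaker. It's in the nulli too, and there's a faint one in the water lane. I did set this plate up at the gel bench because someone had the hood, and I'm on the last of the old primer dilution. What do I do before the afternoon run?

That's almost certainly contamination, most likely old PCR product from the gel bench. A band in the water means you can't score this plate, but it gives you no reason to doubt last month's blanks.

Bin the old primer dilution and the water, and put aside any mix you opened there. Wipe the hood and racks with fresh 10% bleach, leave it ten minutes, then rinse with water. Change your gloves and coat, and use filter tips and pipettes that haven't been near gels. Make a new dilution from the primer stock, with unopened water and fresh master mix. If the hood's still taken, use a clean bench in another room.

Make this afternoon's run a small one: Chinese Spring, the nulli, two of the deletion lines and three waters, at your usual cycle number. Add Chinese Spring last and leave an empty lane beside it on the gel.

If only Chinese Spring amplifies, rerun the plate. If the waters are clean but the nulli or deletions still give the band, those DNA tubes probably picked it up when you opened them, so go to untouched stocks or re-extract. If the waters still show it, try borrowed reagents and pipettes, then reorder the primers if it persists. Once it's clean, freeze single-use primer aliquots so one bad setup only costs you a tube.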